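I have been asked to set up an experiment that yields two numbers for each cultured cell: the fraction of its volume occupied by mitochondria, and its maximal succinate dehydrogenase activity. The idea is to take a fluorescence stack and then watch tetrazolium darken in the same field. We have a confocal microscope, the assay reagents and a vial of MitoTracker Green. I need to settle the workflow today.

My label must leave the enzyme working. Even 15 minutes in 200 nM MitoTracker Green can lower its maximal activity, and neither rinsing nor an artificial electron carrier prevents that. I will therefore express matrix-targeted GFP, image the mitochondria, and then record tetrazolium reduction. GFP has no known detectable effect on this rate, but the evidence is limited, so I will check labelled, imaged cells against unlabelled ones, using 20–30 of each. Since GFP yields larger volume fractions than MitoTracker, every group will get the same label.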